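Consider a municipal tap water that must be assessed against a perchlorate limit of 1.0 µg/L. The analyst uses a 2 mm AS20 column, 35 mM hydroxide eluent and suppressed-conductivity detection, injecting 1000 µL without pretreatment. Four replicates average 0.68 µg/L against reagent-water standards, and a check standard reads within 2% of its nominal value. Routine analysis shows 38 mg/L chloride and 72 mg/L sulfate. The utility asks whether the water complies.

The telling detail is that a full millilitre of water containing chloride and sulfate is being compared with salt-free standards. Perchlorate elutes on the tail of these anions, where integration can miss 30–50% of it near 1 µg/L. The shortfall increases with injection volume and with decreasing concentration. Neither replicates nor clean check standards detect it.

To assess it, fortify a comparable perchlorate-free water at 1 and 5 µg/L, inject 500, 700 and 1000 µL, and calculate:

Recovery = fortified-water area ÷ equal reagent-water standard area

Estimated concentration = reading ÷ recovery

Use the recovery for the sample's own volume and level. A value of 0.55, for example, would turn 0.68 into about 1.2 µg/L, a probable exceedance. Borrowed factors are provisional because laboratories report mixed results, so measure your own.

Reanalyse at a volume that combines sufficient sensitivity with 85–115% recovery. If necessary, remove the interfering anions with barium/silver/hydrogen cartridges, validating at the limit with treated blanks and spikes. Confirm borderline findings by matrix-matched calibration or mass spectrometry.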